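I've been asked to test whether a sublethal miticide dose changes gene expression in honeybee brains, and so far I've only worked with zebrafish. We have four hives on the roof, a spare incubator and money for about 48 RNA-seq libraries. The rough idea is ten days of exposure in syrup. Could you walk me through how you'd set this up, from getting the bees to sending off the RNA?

I'd run solvent control and one dose, with three cages per treatment per hive. Sequencing two brains from each of those 24 cages gives 48 libraries.

Check mite counts and recent miticide use, then emerge capped brood overnight at 34.5 °C. Cage 25 nestmates together in darkness at 33 °C and 60% humidity, with pollen paste and 50% sucrose. Pilot several doses first, choosing one that leaves survival and feeding unchanged. Match solvent across groups, replace and weigh feeders daily, and count deaths.

On day ten, freeze bees in liquid nitrogen at a consistent hour. Some will already be forager-like, with different brain expression, so classify several per cage by GC-MS of abdominal cuticular hydrocarbons against hive nurses and foragers. Balance states across treatments and include state in the model. If the miticide shifts their proportions, pick randomly and analyse with and without state.

Dissect on dry ice, removing glands and retina, and extract in balanced batches with DNase. Ship on dry ice, requesting 25 million poly(A) reads each. Warn the core that bee 28S RNA splits when heated, mimicking degradation. Cages are your replicates.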